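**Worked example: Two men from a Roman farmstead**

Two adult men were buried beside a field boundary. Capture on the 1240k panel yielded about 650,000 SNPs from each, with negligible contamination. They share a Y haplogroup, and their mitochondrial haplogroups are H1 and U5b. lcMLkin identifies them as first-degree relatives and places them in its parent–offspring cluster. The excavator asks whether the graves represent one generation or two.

Accept the result and record a father and son, in two successive generations.

There are circumstances in which an lcMLkin cluster needs confirmation. The program can exaggerate k0, the portion of the genome in which two people share no allele by descent, so that a true parent and child appear to be full siblings. High SNP counts do not prevent this. Whenever sex, age and uniparental markers permit both relationships, the analyst should therefore examine shared segments and local mismatch rates before fixing generations.

Here the mitochondria permit only one. Full brothers inherit their mitochondrial DNA from the same mother, and cannot carry H1 and U5b respectively. A father and son normally have different maternal lineages. The program's assignment is thus the only first-degree relationship available, and chromosome profiles are unnecessary for choosing it.

Which man was the father is a separate question. The one who died older may well have been the son. Look for relatives of the son's mother, who should be related to him alone, and leave the direction open if none were sampled.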